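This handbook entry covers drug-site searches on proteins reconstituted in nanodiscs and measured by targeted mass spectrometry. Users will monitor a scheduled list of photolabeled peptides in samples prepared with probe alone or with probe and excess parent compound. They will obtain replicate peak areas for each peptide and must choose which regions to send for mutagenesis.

1. Keep every reproducible adduct scheduled, because demanding protection can discard leads. In detergent-solubilized HCN1, propofol leaves AziPm labeling of S6 without clear reduction, right beside a probable propofol site. Whether this extends to nanodiscs is unsettled, so watch for it.
2. Prioritize protected sites that label at low concentration and plateau, since these have the strongest labeling evidence.
3. Record unprotected adducts as unresolved, since they could reflect either a pocket or probe sticking.
4. Send those for mutagenesis when independent structural or functional findings support a pocket within two helical turns.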